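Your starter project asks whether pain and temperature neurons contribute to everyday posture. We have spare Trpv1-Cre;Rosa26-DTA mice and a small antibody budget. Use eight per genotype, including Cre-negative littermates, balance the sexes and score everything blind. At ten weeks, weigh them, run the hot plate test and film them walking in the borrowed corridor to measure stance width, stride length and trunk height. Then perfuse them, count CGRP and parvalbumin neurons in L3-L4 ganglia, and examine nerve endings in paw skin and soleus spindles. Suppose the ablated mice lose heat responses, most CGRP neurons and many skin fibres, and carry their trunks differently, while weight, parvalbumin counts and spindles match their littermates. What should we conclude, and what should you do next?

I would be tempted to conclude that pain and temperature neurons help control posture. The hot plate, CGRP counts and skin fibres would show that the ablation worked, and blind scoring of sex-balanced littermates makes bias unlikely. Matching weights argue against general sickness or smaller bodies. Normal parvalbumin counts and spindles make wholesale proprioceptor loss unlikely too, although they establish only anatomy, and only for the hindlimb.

That last limit matters, because the difference is in the trunk. Could its muscles have lost their proprioceptors while the leg kept its own? Cre acts from embryonic life onward, and nothing guarantees that neurons serving different muscles share a history of gene expression.

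Reasoning only raises the possibility. It took direct tracing in mice to learn that Trpv1-Cre marks a subset of proprioceptors supplying the back. Back-type cells are scarce at L3-L4 and common at thoracic levels, so my planned histology could easily miss their loss. Whether enough die to change posture is unknown.

I will therefore report altered trunk carriage after ablation of the Trpv1 lineage, without yet assigning it to pain or temperature sensation. Before discarding any carcass, I will dissect T6-T9 ganglia and erector spinae and compare parvalbumin neurons and absolute numbers of innervated spindles with littermates, blind. A selective shortfall would leave proprioception as a possible cause, while matching counts would make that alternative less likely.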